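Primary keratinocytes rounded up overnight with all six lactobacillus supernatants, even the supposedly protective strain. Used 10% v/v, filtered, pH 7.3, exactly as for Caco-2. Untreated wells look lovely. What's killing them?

My best bet is the broth, assuming it's MRS. Even at neutral pH, tolerance varies widely between cell types, so 10% may harm primary keratinocytes even though Caco-2 cope. Next comes sodium lactate from fermentation and neutralisation, which all six would share.

Run uninoculated, pH-matched broth beside two supernatants in twofold steps from 10% to below 0.1%, plus 20 mM sodium lactate and 10% PBS controls. Check viability at 24 hours, since rounded cells aren't necessarily dead.

If broth alone does it, use the highest dose leaving about 90% of untreated viability, possibly below 1%. Matched controls cannot rescue a dose at which broth damage dominates. If only supernatants do it, the lactate wells will separate lactate from other bacterial products.

Should dilution lose the protective effect, incubate washed bacteria in antibiotic-free keratinocyte medium for four to six hours, then adjust the pH, filter and use that.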